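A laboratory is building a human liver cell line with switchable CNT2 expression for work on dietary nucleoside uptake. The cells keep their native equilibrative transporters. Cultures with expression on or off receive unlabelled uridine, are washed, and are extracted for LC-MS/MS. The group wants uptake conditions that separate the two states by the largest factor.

Mass spectrometry counts all intact uridine, including the cells' own. Call the control signal B and the transporter's contribution T. The ratio is (B + T)/B = 1 + T/B, so doubling T while quadrupling B halves T/B. Dipyridamole can do roughly this, possibly by trapping endogenous uridine, whereas 50 nM nitrobenzylthioinosine tends to keep B low. Gemcitabine, absent from untreated cells, can escape the penalty.

This experience comes from one CNT3 system. For each substrate, therefore, compare no inhibitor, 50 nM nitrobenzylthioinosine and 5 µM dipyridamole, each with substrate-free blanks, and choose the highest unsubtracted ratio.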